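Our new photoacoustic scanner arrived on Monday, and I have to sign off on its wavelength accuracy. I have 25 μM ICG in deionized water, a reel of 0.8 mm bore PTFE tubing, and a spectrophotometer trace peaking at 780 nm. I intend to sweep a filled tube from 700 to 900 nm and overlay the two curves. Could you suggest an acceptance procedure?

That overlay could fail a perfectly good scanner. ICG in water adsorbs to PTFE and seems to aggregate there, so expect a peak near 800 nm, with the shorter-wavelength band closer to it in height. Base acceptance on stable salts instead.

1. Make copper sulfate and nickel sulfate solutions with the same peak absorbance as your dye, and take their cuvette spectra.
2. Image both beside the ICG and a water blank, using identical, equally lit tubes.
3. Look at the cross-sections first. An ICG ring next to solid sulfate discs indicates dye on the wall. Rings in all three suggest bandwidth or reconstruction trouble.
4. Average over each entire tube, wall included, and subtract the blank.
5. At each wavelength, multiply by copper's cuvette absorbance divided by copper's photoacoustic signal.
6. Judge the scanner by whether corrected nickel follows its cuvette trace. Copper will agree automatically.

If nickel passes and ICG does not, leave the wavelength axis alone and investigate the tubing. The roughly 20 nm shift rests on limited evidence, so never subtract it as a fixed offset.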